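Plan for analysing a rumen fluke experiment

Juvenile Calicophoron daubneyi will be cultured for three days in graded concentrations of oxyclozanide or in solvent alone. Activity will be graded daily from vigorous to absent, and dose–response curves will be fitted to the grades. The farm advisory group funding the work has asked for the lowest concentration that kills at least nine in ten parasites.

Activity grades will be reported solely as motility inhibition. In liver flukes, fully paralysed juveniles can live for days at about a thousandfold the motility IC50, so neither absent activity nor a low IC50 will define a lethal dose.

After final grading, we will stain the same parasites with fluorescein diacetate and propidium iodide. Because the procedure needs validation in this species, untreated controls must first stain green and heat-killed controls red. The requested concentration will be the lowest at which at least 90% are red without green. Without valid staining, it will remain undetermined.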